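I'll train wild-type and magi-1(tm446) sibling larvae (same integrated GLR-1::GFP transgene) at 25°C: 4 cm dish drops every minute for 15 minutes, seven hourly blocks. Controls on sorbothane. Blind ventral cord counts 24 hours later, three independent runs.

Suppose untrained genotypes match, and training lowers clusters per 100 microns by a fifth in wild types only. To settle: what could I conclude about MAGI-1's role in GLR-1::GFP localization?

If this result led to a wrong conclusion despite clean controls, the fault would have to lie in something that the sorbothane groups and blind scoring cannot reveal. One candidate is the denominator. Larvae grow considerably in 24 hours at 25°C, and the same clusters spread along a longer cord give a lower density. However, a fall of a fifth would require trained wild types to be 25% longer than their controls, with no added clusters and no such effect in mutants. Dish drops are unlikely to do that, and any stress would more plausibly slow growth.

Another candidate is that the mutants never register the training, since untrained animals say nothing about stimulus detection. A 4 cm drop is a strong stimulus, delivered about a hundred times, so abolishing its effect would probably take a substantial sensory defect. Nothing given suggests one, and watching for reversals after the first drops would expose it.

Finally, the transgene may overexpress GLR-1. Both genotypes carry the same integrated copy and start at the same density, so excess receptor does not readily explain a difference that appears only after training. It limits extrapolation to native receptors, but the question concerns GLR-1::GFP itself.

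The straightforward reading therefore stands, provided the training effect differs between genotypes when compared directly. MAGI-1 function disrupted by tm446 is needed for the training-induced reduction in ventral cord GLR-1::GFP cluster density at 24 hours, but is dispensable for normal baseline density under these conditions. This supports a role in experience-dependent regulation of receptor localization. It does not establish which cells MAGI-1 acts in, whether it binds the receptor, or whether clusters disappear through removal, dispersal or reduced delivery. Rescue in GLR-1-expressing neurons would be the natural next step.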